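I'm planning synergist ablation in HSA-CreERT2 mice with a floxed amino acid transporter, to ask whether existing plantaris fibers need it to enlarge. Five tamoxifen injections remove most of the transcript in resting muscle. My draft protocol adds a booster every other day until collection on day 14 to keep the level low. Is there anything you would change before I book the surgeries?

Drop the boosters. Overload activates satellite cells, whose differentiating progeny switch on the HSA promoter. Boosters may therefore delete your transporter in them, probably before fusion, and a progenitor defect would pass for a fiber defect.

Finish all five injections two weeks before surgery and give none afterward. Verify deletion in unoperated muscle, then measure what fusion restores by in situ hybridization. Substantial restoration makes normal growth inconclusive.

Support for this is thin and labs disagree, so test sorted differentiating myogenic cells for recombination around days 3–7.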